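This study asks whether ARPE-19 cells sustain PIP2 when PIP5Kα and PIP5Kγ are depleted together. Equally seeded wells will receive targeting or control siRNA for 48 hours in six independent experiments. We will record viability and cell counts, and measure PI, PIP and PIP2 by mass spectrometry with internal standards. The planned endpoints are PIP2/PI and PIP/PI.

Limited evidence indicates that this depletion can lower PI in viable cells, masking PIP2 loss and imitating PIP accumulation. We will therefore first compare standard-corrected PI per cell within experiments. Ratios will be interpreted as abundances only if its confidence interval excludes a conclusion-changing shift. Otherwise, we will report lipids per cell. Should those values prove too imprecise, the outcome will be declared undetermined, and we will move to a 30-minute pan-PIP5K inhibitor titration, reassessing PI. Compensation will be considered only after maintained PIP2 abundance is established.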